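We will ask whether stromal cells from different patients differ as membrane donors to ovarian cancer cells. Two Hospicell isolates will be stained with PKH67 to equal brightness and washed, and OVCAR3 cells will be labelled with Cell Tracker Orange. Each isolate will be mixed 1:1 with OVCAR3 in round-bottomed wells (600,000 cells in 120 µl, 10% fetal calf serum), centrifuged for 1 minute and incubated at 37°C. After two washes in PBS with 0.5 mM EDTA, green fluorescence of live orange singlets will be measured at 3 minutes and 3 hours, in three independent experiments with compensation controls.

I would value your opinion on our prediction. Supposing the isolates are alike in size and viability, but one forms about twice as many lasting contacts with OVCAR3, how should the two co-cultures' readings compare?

Your prediction depends on the green signal reaching OVCAR3 through contact, so the first alternative to consider is PKH67 leaking through the medium. To erase the difference, that route would have to rival contact transfer. PKH67 is anchored by long aliphatic chains and is very poorly soluble in water, your donors are washed, and serum tends to bind residual dye. Over three hours, free dye and shed vesicles should add only a modest background, probably similar for two equally bright isolates. OVCAR3 incubated in supernatant from stained donors would show its size.

The other concern is that the stickier isolate could leave more intact Hospicells attached to cancer cells, which would mimic transfer. Even a few could inflate the mean, but EDTA washes and singlet gating should remove most, and survivors would sit near donor brightness, well above cells carrying membrane patches. The 3-minute sample also helps to reveal immediate sticking and dye carry-over.

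I would therefore expect both co-cultures to read low and similar at 3 minutes, and both to rise by 3 hours, with clearly more green in the OVCAR3 cells paired with the isolate that forms more lasting contacts. Compare the increase in fluorescence over each 3-minute baseline, since the percentage of positive cells can saturate. If each contact transfers a similar amount, that increase could approach twofold, though shared background and repeated contacts with the same cell may make the ratio smaller.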